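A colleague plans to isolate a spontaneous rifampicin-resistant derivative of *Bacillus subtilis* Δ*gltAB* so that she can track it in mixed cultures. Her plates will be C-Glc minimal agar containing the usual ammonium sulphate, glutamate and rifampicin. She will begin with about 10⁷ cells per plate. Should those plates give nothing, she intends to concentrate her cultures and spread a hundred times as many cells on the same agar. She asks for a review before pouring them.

The plan is sound. There is a selection in which this strain's empty plates call for a different recipe: when it has to grow without glutamate, standard agar with 25 mM ammonium sulphate yields no suppressors from about 10⁷ cells, whereas 134 mM ammonium sulphate with 74 mM urea brings them out. Those mutants have to assimilate ammonium by another route.

Her agar contains glutamate, however, so the cells need no replacement for glutamate synthase. Only the antibiotic stops them from growing. Resistance usually comes from particular changes in *rpoB*, which are rare enough that a sample of 10⁷ cells can easily contain none. A larger inoculum addresses exactly that.

She can proceed in the ordinary way.

1. Start several cultures from separate colonies in a medium that meets the glutamate requirement, and grow them without rifampicin to late exponential phase.
2. Plate dilutions on the same glutamate-containing agar without the drug to obtain viable counts.
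3. Spread about 10⁷ cells on the selective agar. For the larger inoculum, pellet enough culture to give about 10⁹ cells, resuspend it in a small volume, and spread that. Doing both on the same day saves time.
4. Incubate at 37°C in the dark, since rifampicin is sensitive to light, and inspect the plates over two to three days.
5. Purify candidates on the selective agar, keeping one per culture so that the isolates are independent.
6. Confirm that each still requires glutamate, and compare its growth with that of the parent, because a costly resistance mutation would distort her mixed cultures.
7. Freeze an isolate that grows well.

She should pour the plates as written and answer a blank result with more cells.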